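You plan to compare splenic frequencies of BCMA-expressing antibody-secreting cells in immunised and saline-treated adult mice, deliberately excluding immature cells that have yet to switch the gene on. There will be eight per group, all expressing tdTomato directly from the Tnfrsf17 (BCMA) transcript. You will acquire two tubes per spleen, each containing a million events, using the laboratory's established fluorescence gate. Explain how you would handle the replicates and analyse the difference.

Model answer: The count relies on one gene being exclusive to one cell type, and replication cannot rescue a count that includes other populations. Tnfrsf17 does have a second site of expression, the 4- to 8-cell embryo. This probably explains why constitutive BCMA-Cre labels whole mice, and it is a reason to review early stages individually before predicting any Cre pattern.

For an embryonic pulse to affect an adult count, however, something must preserve it. These mice have no recombinase. Their fluorescence reflects recent transcription, and any protein made in the embryo is long gone, leaving only antibody-secreting cells labeled.

I would therefore use the established gate, express positives as a percentage of live single cells, and average each mouse's two tubes. I would then compare the groups with eight independent values each, reporting the difference and its confidence interval.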